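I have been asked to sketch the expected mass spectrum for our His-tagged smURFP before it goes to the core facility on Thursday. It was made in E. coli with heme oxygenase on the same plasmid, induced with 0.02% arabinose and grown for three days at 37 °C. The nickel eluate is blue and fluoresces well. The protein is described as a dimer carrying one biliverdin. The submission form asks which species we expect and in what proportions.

One biliverdin per dimer would give equal peaks once the chains separate. But that figure is not fixed by the protein, so I should reason from the arabinose. At 0.02%, cells probably make chains faster than they make biliverdin, even over three days. The color only tells me that some chains are loaded.

I will predict a dominant unloaded (apo) peak and a loaded (holo) peak about 583 Da heavier, at roughly 4:1. That expectation rests on little evidence, so I will request denaturing intact-protein LC-MS, sum over the elution of both forms and deconvolute. Assuming similar ionization, the loaded fraction is f = holo/(apo + holo), and a dimer averages 2f chromophores.

If we need better loading, I will regrow at 0.002% arabinose, where most chains should be loaded and many dimers should carry two. To approach saturation, I will incubate that batch with a tenfold molar excess of biliverdin, repurify it and check that the apo peak has shrunk.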